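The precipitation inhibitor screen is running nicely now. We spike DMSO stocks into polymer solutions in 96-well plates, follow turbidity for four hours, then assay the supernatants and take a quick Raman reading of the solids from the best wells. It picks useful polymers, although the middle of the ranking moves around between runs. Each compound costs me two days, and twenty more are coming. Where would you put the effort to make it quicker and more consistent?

I'd put the effort into making the DMSO spike reproducible, then shorten the screen. Local supersaturation during mixing strongly affects nucleation, so it is the likeliest source of your shuffling.

1. Standardise the addition. Use an electronic multichannel or dispenser, hold DMSO at 1 to 2%, mix immediately, and prewarm and seal the plates.
2. Set a comparable challenge for each compound. Run a quick concentration series without polymer and choose one that precipitates in about 10 to 20 minutes.
3. Run triplicates in scattered positions, with polymer-free and known good polymer controls on every plate. Report strong, middling and poor tiers, since the middle polymers may be indistinguishable.
4. Reanalyse your existing curves at 60 and 90 minutes. If they pick the same winners, stop there and reserve four hours for the finalists.
5. Batch the follow-up. Prepare polymer plates together, run three or four compounds a day, script the curve analysis, and assay only the best three or four polymers plus the control. Dilute supernatants into organic solvent immediately so they can queue overnight, but read Raman promptly on wet solids.

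Keep the supernatant assay as the deciding measurement, because turbidity also depends on particle size and settling. Before starting the twenty, try the shortened method on two previous compounds and check that the winners survive.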